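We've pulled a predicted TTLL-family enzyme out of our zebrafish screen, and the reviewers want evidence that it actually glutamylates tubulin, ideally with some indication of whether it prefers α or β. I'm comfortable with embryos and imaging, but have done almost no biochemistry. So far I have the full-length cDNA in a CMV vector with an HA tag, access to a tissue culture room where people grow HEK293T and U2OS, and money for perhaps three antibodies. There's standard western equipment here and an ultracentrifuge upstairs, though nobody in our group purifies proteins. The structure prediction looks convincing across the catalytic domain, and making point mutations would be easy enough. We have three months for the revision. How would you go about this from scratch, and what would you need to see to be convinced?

I'd express it in HEK293T cells and blot the lysates, which needs no purification. Buy GT335 (glutamylation branch points), polyE (longer chains) and anti-HA, and borrow α- and β-tubulin antibodies. Make a catalytically dead control by mutating the conserved ATP-binding glutamate, located by alignment with published inactive TTLLs.

Transfect six-well plates with about 2 µg per well of empty vector, wild type or mutant. Request TTLL6 (α-preferring) and TTLL7 (β-preferring) plasmids now as positive controls. After 24 to 48 hours, lyse in hot SDS sample buffer. Use 10% gels made with low-purity SDS, following a published tubulin separation recipe, because pure SDS separates α and β poorly. Locate both with their own antibodies on the same membrane, and don't count a polyE band between them as β. Human TTLL11 modifies an unidentified protein at that position in these cells, though your enzyme may not.

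I'd be convinced by increased signal aligned with tubulin in three independent transfections, absent with equally expressed mutant. Other proteins also get glutamylated, so confirm that the signal pellets with taxol-stabilised microtubules from a fresh, non-denatured lysate, using the ultracentrifuge upstairs. Sending that pellet to a mass spectrometry facility experienced with tubulin tails would strengthen the subunit assignment.

If you see nothing despite good expression, try 30 °C, since this is a fish enzyme, then move the tag. Coexpressing an initiator such as TTLL4 can reveal an elongase. Some TTLLs need partners, so your fallback is mRNA injection and GT335 staining in embryos. Aim for first blots within a month.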